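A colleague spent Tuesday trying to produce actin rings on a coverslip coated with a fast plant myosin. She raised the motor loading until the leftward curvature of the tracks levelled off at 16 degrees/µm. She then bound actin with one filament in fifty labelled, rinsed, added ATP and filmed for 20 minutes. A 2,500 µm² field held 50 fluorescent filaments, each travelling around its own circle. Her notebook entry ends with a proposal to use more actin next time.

Rings arise from collisions between curving filaments, so their formation depends on the total number of filaments per unit area. Extra actin becomes harmful when it takes the surface well beyond the onset of collective motion, at about 5–20 filaments/µm². Streams aligned by perfusion then tend to persist, and rings come late and sparsely.

This chamber is far below that range. Dividing the labelled count by the area and the labelled fraction gives 50/(2,500 × 0.02), or 1 filament/µm². The independent circling fits that figure, as the filaments meet too seldom to organise. Her proposal is sound, and she should add more actin.

A sensible target is 15 filaments/µm², which would be 750 fluorescent filaments in the same field at her present labelling ratio. She can reduce the labelled fraction if that makes counting easier. The motor coating and the order of binding, rinsing and adding ATP can stay as they are. Another 20-minute film should suffice, with stationary, leftward-turning rings counted after the tenth minute.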